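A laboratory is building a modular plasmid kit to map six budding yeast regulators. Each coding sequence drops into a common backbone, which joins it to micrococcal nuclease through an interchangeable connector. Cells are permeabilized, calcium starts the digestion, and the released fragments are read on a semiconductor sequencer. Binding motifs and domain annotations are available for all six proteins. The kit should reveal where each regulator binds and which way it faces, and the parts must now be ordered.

The usual instinct is to order the shortest connector, expecting a tightly held nuclease to cut more precisely. However, the enzyme must first get to the DNA. Going from about 33 residues to 8 may leave the pattern unchanged or abolish cutting, probably where a folded domain holds the tagged end away from the helix. A common backbone has to accommodate such proteins.

1. Use about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG with a few joining residues. The epitope provides most of the span and belongs between regulator and nuclease.
2. Provide backbones for both termini. To obtain direction, tag the end held nearest the DNA. If a tail or another domain intervenes, anticipate cuts on both flanks and consider the opposite end.
3. Sample about 30 seconds after calcium addition, and call sites and direction from that sample. Treat a free nuclear nuclease strain identically.
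4. Multiply fragment-end counts by genome size divided by mapped fragments, and subtract the equally scaled control. Align strong motif matches (p < 0.001) by strand, and average each base across 100 bp windows.
5. Confirm enrichment at known sites over random regions, expecting roughly tenfold to several tens of fold. Then compare flanks. One-sided cutting indicates orientation, whereas symmetry leaves it undecided.
6. Validate independently any poor-motif peaks from an optional 20-minute sample. They may be stray cuts near real sites, which the control would not exclude. Put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.

The evidence for this design is narrow and does not separate linker length from composition. Test any shorter connector beside the long one for each protein, and lengthen the linker of an expressed but inactive fusion before concluding that it does not bind.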